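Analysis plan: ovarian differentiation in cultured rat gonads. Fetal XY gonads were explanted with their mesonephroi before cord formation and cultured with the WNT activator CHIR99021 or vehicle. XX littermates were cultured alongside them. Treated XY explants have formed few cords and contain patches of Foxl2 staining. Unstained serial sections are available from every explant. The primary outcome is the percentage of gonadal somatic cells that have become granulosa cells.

The usual count takes all Foxl2-positive, Sox9-negative cells outside the rete and interstitium, but it may include supporting-like cells (SLCs). In sex-reversing mouse gonads, these Pax8-expressing cells can increase, acquire ovarian expression and apparently reach the poles. The evidence comes from one mutant, so we will check for them in rat explants.

We will co-stain Foxl2, Sox9, Pax8 and Nr5a1. Mesonephric tubules will confirm Pax8 staining, but negative-control background will set the threshold, because the SLCs richest in Foxl2 have the least Pax8. Both poles, the centre and the mesonephric border will be recorded separately.

Foxl2-positive cells lacking Sox9 and Pax8 will be called candidate granulosa cells, and Foxl2/Pax8 cells will be called possible SLCs. We will report 100 × candidates / gonadal somatic cells, then repeat with all Foxl2-positive, Sox9-negative cells. The gap indicates ambiguity without bounding the answer.

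These percentages will remain provisional, since the panel is unvalidated and no known marker cleanly separates the types. Claims about actual proportions will require single-cell RNA sequencing of individual explants, clustered with matched XX and XY controls.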